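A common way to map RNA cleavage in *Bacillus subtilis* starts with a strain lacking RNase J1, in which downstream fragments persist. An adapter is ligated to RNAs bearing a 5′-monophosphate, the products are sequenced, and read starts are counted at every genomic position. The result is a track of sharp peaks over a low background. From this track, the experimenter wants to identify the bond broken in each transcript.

A read arises only when a fragment carries a 5′-monophosphate at extraction, whatever it carried when first cut. Call the first nucleotide after the cut +1. RNases Y and III leave a monophosphate there, so their reads normally start at +1. EndoA and the glmS ribozyme leave a hydroxyl, which cannot be ligated. In these cells, an unidentified activity then removes two nucleotides and exposes a monophosphate.

Such a cut therefore gives almost nothing at +1 and a clear peak at +3. Counting along the transcript:

**Original 5′ end = first monophosphate peak − 2 nt.**

Read literally, the peak gives the wrong bond and the wrong chemistry. Because only some peaks need correcting, each must be classified.

1. Divide each position's count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Start with ratios above 7.5 and more than 10 reads per million coding-sequence reads.
2. Inspect neighbors before merging, because trimming can repeat. At EndoA sites, guanosine at +6 is associated with a 2-nt shift alone, a pyrimidine with 2 and 4 nt, and adenosine with additional shifts of 5 nt or more.
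3. Find the original 5′ end by end-enriched sequencing with cDNA circularization, which ignores phosphorylation.
4. Map the upstream 3′ end in a strain lacking the four known 3′ exonucleases. Dephosphorylate first, since 3′ or cyclic phosphates block ligation.
5. Compare the maps. Abutting, directly ligatable ends support an untrimmed cut. Ends that abut only in the chemistry-independent data, with a monophosphate peak 2 nt downstream, suggest a trimmed hydroxyl.
6. Delete the suspected nuclease. Original and shifted ends should both disappear relative to local RNA abundance.

The shift is reproducible at glmS and many EndoA sites, but the fraction trimmed is unknown. For other hydroxyl ends, wild-type cells or other species, measure the offset before applying it.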